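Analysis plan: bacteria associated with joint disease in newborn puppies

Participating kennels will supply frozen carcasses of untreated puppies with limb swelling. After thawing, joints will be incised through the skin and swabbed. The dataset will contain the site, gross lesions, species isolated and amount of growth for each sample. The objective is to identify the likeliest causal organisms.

The usual choice would be flaming alone, but surviving skin flora would distort our counts. We will therefore apply 70% alcohol, let it dry, clear away flammables and then flame for 2–4 seconds. Because perhaps a third of cultures may still be mixed, a normal-looking joint will be sampled first in every puppy that has one. Each organism will be judged by its frequency in diseased joints against these controls. The preparation has only limited support, from piglets, so we will review the proportion of mixed cultures after every batch.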